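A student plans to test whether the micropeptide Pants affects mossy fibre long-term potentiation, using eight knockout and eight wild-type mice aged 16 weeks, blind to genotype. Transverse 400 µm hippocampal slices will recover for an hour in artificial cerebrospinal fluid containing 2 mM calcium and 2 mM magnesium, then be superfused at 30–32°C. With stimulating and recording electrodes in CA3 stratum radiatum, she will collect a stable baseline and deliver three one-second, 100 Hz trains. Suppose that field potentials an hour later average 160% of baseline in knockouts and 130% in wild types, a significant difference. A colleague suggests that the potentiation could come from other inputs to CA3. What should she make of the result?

The identity of the recorded synapses depends on electrode placement. Mossy fibres run in stratum lucidum, a narrow band beside the CA3 cell bodies, whereas stratum radiatum contains the abundant associational and commissural connections between pyramidal cells. With both electrodes in radiatum, those connections should supply most of the response. They also potentiate readily after 100 Hz trains through NMDA receptors, which nothing here blocks, and 2 mM magnesium will not prevent this during a tetanus.

It might seem that other inputs cancel because both genotypes are recorded identically. That would require their contribution and plasticity to be unaffected by the knockout, but Pants is missing from those synapses too. If mossy fibres supplied, as a generous rough estimate, a fifth of the baseline response, their potentiation would have to differ by 150 percentage points to produce the observed 30. A 30 to 40 point change in the dominant pathway explains it much more easily.

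The colleague is therefore right. The result supports enhanced potentiation in knockout CA3, most likely at associational and commissural synapses, and leaves the mossy fibre question unanswered. She should stimulate the dentate granule cell layer or hilus, record in stratum lucidum, and induce potentiation with NMDA receptors blocked by about 50 µM D-AP5. Responses should show strong paired-pulse and frequency facilitation, and be suppressed by roughly 80% or more with 1 µM DCG-IV at the end of each recording.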